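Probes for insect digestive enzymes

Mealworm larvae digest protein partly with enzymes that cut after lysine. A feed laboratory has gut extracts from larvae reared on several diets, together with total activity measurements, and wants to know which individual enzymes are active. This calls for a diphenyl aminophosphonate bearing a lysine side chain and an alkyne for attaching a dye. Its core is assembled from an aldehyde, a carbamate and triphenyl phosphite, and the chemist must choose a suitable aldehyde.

Most chemists first try Boc-protected 5-aminopentanal and, on finding that it cyclises, add a second Boc group. This does not rescue the Birum-Oleksyszyn condensation, which then yields 5% or less, possibly because the Lewis acid removes one Boc. Phthalimide is a poor alternative, since the hydrazine used to remove it can cleave the phosphonate esters. The remedy is to carry the nitrogen as an azide, which brings the condensation to about 60–70%.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before the material meets dichloromethane, acid or copper. Small organic azides can explode, so keep batches small, use a shield and never distil them.
2. Treat the alcohol with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature, to obtain 5-azidopentanal.
3. Stir this with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Exclude reductants, which could promote azide-alkyne cycloaddition.
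4. Reduce the isolated product with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours, providing water to hydrolyse the iminophosphorane. Filter off the resin.
5. Confirm loss of the azide by infrared spectroscopy, and survival of the alkyne and both esters by NMR and mass spectrometry.

Other phosphites may need other conditions. The 4-acetamidophenyl ester requires a change to boron trifluoride etherate in acetonitrile, while the 4-chlorophenyl ester needs small-scale screening.

The quoted yields rest on few examples and describe only the condensation. Pilot the reduction as well, then divide the moles wanted by the product of the fractional step yields to set the scale.

Before profiling extracts, examine representative proteases by progress curves and jump dilution, and include inhibitor-pretreated controls. A gel band alone does not establish irreversible binding.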